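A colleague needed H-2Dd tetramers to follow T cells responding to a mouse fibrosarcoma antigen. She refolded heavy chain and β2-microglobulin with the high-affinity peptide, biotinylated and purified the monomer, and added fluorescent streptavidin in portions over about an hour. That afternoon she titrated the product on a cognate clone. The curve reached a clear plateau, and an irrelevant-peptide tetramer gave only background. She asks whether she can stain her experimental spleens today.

She can go ahead. An hour is too short when peptide must displace TAPBPR from empty H-2Dd, because the chaperone stays bound through washing and raises the staining EC50 roughly 2.5-fold. That route calls for a tenfold peptide excess overnight at 4 °C and a gel confirming TAPBPR loss. Her monomers, however, were folded around their peptide and never met the chaperone. Her hour served only to join biotin to streptavidin, which is fast. She should stain at the concentration her titration supports, with her usual negative control.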